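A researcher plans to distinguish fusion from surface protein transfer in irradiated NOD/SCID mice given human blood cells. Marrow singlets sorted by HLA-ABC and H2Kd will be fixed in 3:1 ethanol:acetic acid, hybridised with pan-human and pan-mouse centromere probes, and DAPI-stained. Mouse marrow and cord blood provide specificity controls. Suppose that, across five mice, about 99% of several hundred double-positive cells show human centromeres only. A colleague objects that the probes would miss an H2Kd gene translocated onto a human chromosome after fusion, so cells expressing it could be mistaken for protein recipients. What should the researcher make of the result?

The probes respond to species-specific centromeric repeats, so your colleague is right that a small piece of mouse chromosome 17 carrying H2Kd would be invisible on a human chromosome. The question is whether that could describe most of these cells.

Consider what you would see if there were no protein transfer and every double positive came from fusion. Each hybrid would start with about forty mouse chromosomes. To score as human only, it would have to lose every detectable mouse centromere while moving H2Kd onto a human chromosome and keeping it expressed. That rare sequence would have to occur, and its products dominate, independently in five mice, leaving almost no intermediates. Hybrids can shed chromosomes, but human-mouse hybrids usually lose the human ones. Fusion should therefore leave many nuclei with both signals, whereas you have at most about 1%.

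Failed mouse hybridisation could hide those nuclei, but mouse centromeric repeats are abundant targets, and bright signals in mouse marrow processed alongside would exclude a general failure. Ordinary human cells leaking into the sort would also score as human only. However, even a poor sort containing half such contaminants would leave about 98% of the true double positives without mouse centromeres. Contamination would have to be nearly total to change the reading, which is unlikely for a well-resolved gate and easily checked by reanalysing the sorted cells.

You should read the result as strong evidence that the great majority of double positives are human cells that acquired mouse H2Kd protein, rather than fusion products. It doesn't identify the route of transfer or exclude rare hybrids, so look at the remaining 1% separately. PCR for the H2Kd gene in sorted cells could address the objection directly if a reviewer insists, but the conclusion doesn't depend on it.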